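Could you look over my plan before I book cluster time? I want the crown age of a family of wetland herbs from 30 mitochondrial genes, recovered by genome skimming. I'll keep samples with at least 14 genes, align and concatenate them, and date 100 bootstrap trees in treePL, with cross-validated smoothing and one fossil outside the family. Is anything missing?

All your uncertainty comes from within one analytical recipe, and an estimate can be steady under one recipe yet quite different under the next. Microscopists find that fluorescence decay times in dim retinal images depend on how photons are grouped before fitting, although either grouping passes the usual quality checks.

Your equivalents are the aligner and the 14-gene cutoff. Every bootstrap inherits both, so you risk publishing a sharp date that belongs to those settings.

With patchy mitochondrial data, stricter sample filtering alone can shift a treePL age by nearly a third while the backbone holds, though your shift may differ in size and direction. Try cutoffs of about 5, 14 and 24 genes on two alignments, one codon-aware, keeping the taxa that define the crown and calibration. Recompute branch lengths, smoothing and bootstrap ages each time with the same fossil. Then lead with the range across versions, listing each interval beneath it.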